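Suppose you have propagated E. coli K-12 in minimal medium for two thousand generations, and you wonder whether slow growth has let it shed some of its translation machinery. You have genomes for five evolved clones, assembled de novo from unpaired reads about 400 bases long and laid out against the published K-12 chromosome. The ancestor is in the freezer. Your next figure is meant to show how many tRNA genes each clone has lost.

A quick subtraction from the published 86 would announce about forty deletions per clone, even if the cells had lost nothing. Worse, the same genes would be missing repeatedly, and you might call that parallel evolution.

What the clones share is an assembly problem. A read cannot cross a repeat longer than itself, so contigs stop at tandem tRNA arrays and rRNA operons. Do not picture an array shrinking to one copy. Usually all of it goes, although the genome still looks nearly full length. Greater depth leaves this unchanged.

So begin by marking those loci in the reference and subtracting every tRNA they contain. That gives an approximate baseline for an unchanged cell, around half the total. Then sequence the ancestor, process it identically, and use one predictor throughout, because the exact baseline depends on the pipeline.

Now align each draft to the reference. Score genes absent at shared repeat breaks as unresolved. Treat an isolated tRNA missing from unique sequence as a candidate deletion and examine the reads. To learn whether the arrays themselves changed, obtain reads that span them.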